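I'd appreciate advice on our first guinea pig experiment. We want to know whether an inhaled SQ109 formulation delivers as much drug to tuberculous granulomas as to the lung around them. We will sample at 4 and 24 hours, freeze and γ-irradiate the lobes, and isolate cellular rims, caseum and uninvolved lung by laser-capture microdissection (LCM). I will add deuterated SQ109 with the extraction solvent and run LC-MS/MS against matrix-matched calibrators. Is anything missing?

What catches my eye is that your internal standard arrives with the extraction solvent. It cannot register SQ109 lost before then or retained in the section. In similarly prepared infected rabbit lung, LCM rims read around ten times below homogenized whole cellular lesions, and uninvolved lung around 2.5 times below its homogenates. Even delivery would look about fourfold uneven. I can't promise that guinea pigs behave alike, so build in a check.

1. Keep dissection brief and tune the extraction, watching whether any gap narrows. The rabbit gaps remain despite this care. Freeze caseum quickly as cheap insurance, since it loses nearly all its SQ109 within a week ex vivo.
2. In a few dosed animals, compare an irradiated homogenate, a section extracted at once and its LCM-processed neighbor, matched for anatomy and irradiation. Do this for cellular lesions and uninvolved lung, adding an unirradiated homogenate of each.
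3. Read the pattern. A fall confined to LCM implicates handling, while a fall in both sections implicates sectioning, extraction or calibration. A difference between the homogenates points to irradiation.
4. Fit each tissue's multiplier as unirradiated homogenate divided by LCM, within the same animals. Match lesions closely to avoid erasing real rim differences.
5. Verify that multiplied values track homogenates across animals and both times. That establishes consistency, though it cannot prove the homogenates right.
6. If caseum has no homogenate, use the cellular lesion multiplier. That substitution is unvalidated, so test your conclusion over a plausible spread of values.

Why would the sections read low? We don't know. Degradation during room-temperature dissection and poor extraction are guesses, and irradiation could be responsible instead. Unirradiated homogenates are a useful anchor in all three cases.

Use raw LCM values if they match homogenates, and correct only absolute levels if all tissues fall equally. Otherwise, scale tissue by tissue before judging the formulation.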